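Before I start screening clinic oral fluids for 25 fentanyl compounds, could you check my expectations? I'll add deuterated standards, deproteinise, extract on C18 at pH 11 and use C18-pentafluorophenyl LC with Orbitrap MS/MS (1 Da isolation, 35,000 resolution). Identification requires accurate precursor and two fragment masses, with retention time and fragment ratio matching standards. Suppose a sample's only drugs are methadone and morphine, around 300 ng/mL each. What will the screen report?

It should report negative for all 25 fentanyl compounds, with your deuterated standards detected normally.

Methadone will certainly come through that extraction, and some morphine may too, so it's fair to ask whether either could pass for a fentanyl. To do that, it would first have to supply the right precursor. Protonated methadone is at m/z 310.217 and morphine at 286.144, while fentanyl is at 337.227, acetylfentanyl at 323.212 and norfentanyl at 233.165. Those are far outside one another's 1 Da isolation windows. Methadone's metabolite EDDP, at 278.190, doesn't match them either. Even if an isotope peak or adduct fell within the window for another panel member, 35,000 resolution separates ions roughly 0.01 Da apart in this range.

Then there are the fragments. Many fentanyls give m/z 188.143 and 105.070, whereas methadone's dominant fragment is 265.159. Methadone can give 105-region ions as well, but one shared small fragment gets nowhere near an identification. It would need the accurate precursor, both fragments, their ratio and the retention time all to agree, and these structurally different opioids won't manage that.

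Could the amount overwhelm that selectivity? Around 300 ng/mL is an ordinary load for this instrument. At most I'd expect some local ion suppression, which cannot create a matching spectrum. Methadone and morphine may be visible in any full-scan data, but neither will be called as a fentanyl.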